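An intervention aimed at one function often disturbs another that depends on the same object. The drug PF-4708671 blocks the kinase S6K1 and lowers tubulin acetylation, suggesting that acetylation needs catalysis. However, it also raises the kinase's own phosphorylation, possibly depleting a form that supports acetylation without catalysing anything. Whenever two properties change together, the outcome can't simply be assigned to the one you targeted.

**Apply it**

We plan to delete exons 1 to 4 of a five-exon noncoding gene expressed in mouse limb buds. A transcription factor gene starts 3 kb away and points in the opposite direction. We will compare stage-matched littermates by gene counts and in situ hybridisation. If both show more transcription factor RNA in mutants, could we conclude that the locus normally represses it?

Removing a stretch of DNA ends every job it performs, so the job under study can receive too much credit.

| Role | Kinase | Locus |
|---|---|---|
| Intervention | Inhibitor | Deletion |
| Intended loss | Catalysis | Noncoding RNA |
| Possible extra loss | Dephosphorylated form | Transcript ends |
| Tempting claim | Catalysis is required | The locus represses |

An antisense RNA starting near exon 5 might lose its end and enter the neighbour, raising both readouts without activating the neighbour's promoter. Repression therefore wouldn't be established.

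**What to learn**

A deletion can strip termination signals from both strands and leave unannotated promoters firing, so even divergent genes can receive mutant-only transcripts. Plot strand-specific limb bud coverage through both flanking genes in both genotypes. Flag RNAs that keep a start but lose an end, and see whether they reach background before the neighbour. Confirm any extension with long reads, then report an effect of this allele and leave normal function unresolved.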